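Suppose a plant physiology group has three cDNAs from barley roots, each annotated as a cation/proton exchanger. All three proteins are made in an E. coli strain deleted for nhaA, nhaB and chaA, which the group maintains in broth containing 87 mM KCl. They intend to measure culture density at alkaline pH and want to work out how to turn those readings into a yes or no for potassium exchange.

The 87 mM KCl in the broth acts on the host as well as on the cloned protein. To see why that matters, consider what makes a culture turn cloudy.

A cell grows in alkali when it imports enough protons to control its internal pH. Roughly, growth requires that host protection plus cloned antiport exceed the alkaline load. For a yes or no, host protection alone must fall short while the sum succeeds.

Added potassium raises the host term, possibly through remaining transporters such as MdtM, though that is unproven. At pH 8.0 the host then passes unaided. Raising the load to pH 8.5 defeats the host, but may defeat the sum too. The better move is to shrink the host term by omitting KCl while holding pH 8.0. The nutrients contain enough potassium to support rescue.

The medium is therefore 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, brought to pH 8.0 with Tris base, with no KCl, NaCl, KOH or NaOH. Preculture at pH 7.0, also without KCl, to an OD600 of 1.0 and dilute a hundredfold. Because rescue may follow a long lag, read after 24 hours at 37 °C.

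Controls test each assumption. Every strain must grow at pH 7.0, showing viability. At pH 8.0 a known K⁺/H⁺ antiporter must grow, the empty vector must fail, and a Na⁺(Li⁺)-only antiporter must fail, excluding rescue by trace sodium. Otherwise, step finely between pH 7.5 and 8.5 and adopt the gentlest setting that divides them.

The argument assumes that the barley proteins work at low potassium, and the conditions have been little tested beyond halophile transporters. Repeat negatives with 87 mM KCl, and verify positives in everted vesicles by acridine orange dequenching with sodium-free KCl.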